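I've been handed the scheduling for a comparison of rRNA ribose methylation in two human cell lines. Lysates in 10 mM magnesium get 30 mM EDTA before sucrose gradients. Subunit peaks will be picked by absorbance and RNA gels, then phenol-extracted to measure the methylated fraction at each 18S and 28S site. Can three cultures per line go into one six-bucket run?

I pause at the dissociation step, because breaking up an assembly can also shed its weakly held parts, which later seem never to have been there. This EDTA dose appears to remove nearly all RPS10 from small subunits and some RPLP0 from large ones. Anyone choosing fractions by RPS10 would be led to the top of the gradient, away from 18S rRNA.

For that to hurt me, a protein would have to be my marker or my measurement. Neither is true. The peaks are picked by RNA, the methyl groups are covalently attached, and phenol will remove the proteins anyway.

RPS10 can come off without changing my answer. I'll book the single run for all six cultures, collect the peaks as planned, and extract the RNA together.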